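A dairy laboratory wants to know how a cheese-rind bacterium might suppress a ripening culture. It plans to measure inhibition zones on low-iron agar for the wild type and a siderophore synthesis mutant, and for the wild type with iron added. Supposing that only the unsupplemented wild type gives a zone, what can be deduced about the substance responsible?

Write the zone width as Z(S, X), where S is the siderophore level and X represents any other inhibitor. The wild type gives Z(s, x) > 0.

Assume, for this derivation, that X needs a working siderophore pathway and that iron fully represses that pathway. The mutant then gives Z(0, 0) = 0, and added iron removes the same two terms. These readings follow whether S, X or their combination inhibits, so they cannot identify the substance.

The missing measurement is Z(s, 0). Obtain it by applying purified siderophore at the wild type's level to the original agar and indicator, since an excess would measure a different quantity. Include solvent and iron-loaded controls, plus a spot beside the mutant to detect effects that need cells. If Z(s, 0) matches Z(s, x) and iron loading erases it, sequestration explains the zone.

Pyoverdine alone is known to fall short for Pseudomonas putida W15Oct28 against P. aeruginosa. Many siderophores do inhibit by withholding iron, so for a rind organism this is grounds for checking. The laboratory should claim only dependence on the gene and low iron, and measure Z(s, 0) next.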